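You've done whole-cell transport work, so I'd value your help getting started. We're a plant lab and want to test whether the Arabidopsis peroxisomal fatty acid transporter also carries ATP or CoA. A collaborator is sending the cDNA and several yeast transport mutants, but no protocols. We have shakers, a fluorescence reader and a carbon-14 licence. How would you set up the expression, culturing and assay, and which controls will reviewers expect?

I haven't done bench work myself, but I'd start with ATP, testing rescue of yeast lacking Ant1, which supplies ATP for peroxisomal octanoate activation.

1. Clone the cDNA into a centromeric vector with the CTA1 promoter, which is active on ethanol or oleate. Transform ant1Δ, pxa1Δ pxa2Δ and ideally the triple mutant.
2. Grow at 28°C in selective medium with 0.3% glucose, then overnight with 2% ethanol instead, buffered to pH 6, without oleate or Tween 80. Oleoyl-CoA appears to compete with ATP in some ABCD transporters, so standard oleate induction can hide rescue even when the ANT1 control works. To see whether yours is affected, induce a parallel culture in rich medium with 0.1% oleate and 0.2% Tween 40 instead of glucose.
3. Confirm expression and peroxisomal targeting in both media, then check function by rescue of oleate oxidation in pxa1Δ pxa2Δ.
4. Incubate washed cells with 10 µM [1-14C]octanoate for 15 to 60 minutes in sealed vials with NaOH traps. Acidify, trap overnight and extract unused substrate. You'll need a scintillation counter for the CO2 and acid-soluble products.
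5. Cross-check on your reader with peroxisomal and cytosolic ATP sensors, such as ATeam, using a nonbinding version to catch pH artefacts.

Reviewers will expect wild type, empty vector in each medium, ANT1 rescue, an equally expressed ATPase-dead transporter, a fox1Δ background control and at least three independent transformants. Also show that rescue requires Faa2, since importing cytosolically activated octanoate could bypass the need for ATP.

CoA is harder, because this transporter cleaves acyl-CoA and could deliver CoA that way. Demonstrating direct transport of free CoA or ATP will take proteoliposomes, so line up a collaborator early.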